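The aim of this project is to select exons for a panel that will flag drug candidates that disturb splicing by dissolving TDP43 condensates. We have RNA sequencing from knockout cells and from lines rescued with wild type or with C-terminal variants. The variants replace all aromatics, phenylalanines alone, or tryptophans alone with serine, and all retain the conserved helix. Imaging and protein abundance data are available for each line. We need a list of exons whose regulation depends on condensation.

**Primary contrast.** We will select exons by comparing the phenylalanine variant with wild type, after confirming that it fails to condense at matched nuclear concentrations. The all-aromatic variant will not determine selection. It also lacks two tryptophans that support skipping even though condensation survives their loss, and its intact helix does not compensate. Using it could fill the panel with exons unrelated to condensate dissolution.

**Calculation.** Using lines with matched, near-physiological expression, we will calculate rescue for each TDP43-regulated exon as (variant inclusion − knockout inclusion) / (wild-type inclusion − knockout inclusion), with uncertainty from replicates.

**Classification.** Exons rescued by the phenylalanine variant will be excluded, whatever the all-aromatic result. Defects in the tryptophan variant, provided it condenses, will be attributed to another role of those residues. Exons that the phenylalanine variant fails to rescue will remain candidates only, pending an independent way of blocking condensation.

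**Decision.** If few candidates remain, we will reconsider the panel. Prior evidence covers few exons in one cell line, and our analysis cannot exclude submicroscopic assemblies or neuronal roles.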